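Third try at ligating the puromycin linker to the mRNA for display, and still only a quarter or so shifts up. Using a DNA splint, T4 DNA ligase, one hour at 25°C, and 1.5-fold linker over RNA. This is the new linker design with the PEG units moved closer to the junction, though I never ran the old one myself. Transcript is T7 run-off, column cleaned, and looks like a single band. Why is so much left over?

My best bet is ragged RNA 3′ ends, with the new PEG position a close second.

1. T7 often adds an untemplated base or two, which spoils the nick and is invisible on your gel. Transcribe from a PCR template made with two 2′-O-methyl residues at the reverse primer's 5′ end.
2. PEG near the junction can weaken the ligase's grip. Keep about 10 paired nucleotides between the nick and the first spacer.
3. Ligation may be slow or annealing incomplete. Try RNA, splint and linker at 1:1.2:2, with RNA near 1 µM, since excess splint separates the partners. Heat to 70°C without magnesium, cool slowly, add fresh ATP buffer and concentrated ligase, and sample at one, four and 16 hours.

To tell these apart, ligate the same RNA to your linker and to a plain phosphorylated DNA oligo with the same pairing region, adding the old linker if any remains. If only the new linker struggles, blame its design or incomplete phosphorylation. If all stall at a quarter, suspect the RNA. If yields keep climbing, just incubate longer.

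Should the ends remain troublesome, switch to a Y-ligation linker with T4 RNA ligase 1, which tolerates extra bases. Meanwhile, gel-purified product from a 25% reaction is fine for display if it covers your library diversity.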